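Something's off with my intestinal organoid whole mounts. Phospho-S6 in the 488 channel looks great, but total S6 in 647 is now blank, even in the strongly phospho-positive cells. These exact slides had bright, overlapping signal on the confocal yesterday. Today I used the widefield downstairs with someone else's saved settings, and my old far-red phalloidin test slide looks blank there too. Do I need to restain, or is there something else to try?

Don't restain yet. Two different far-red samples are blank on the same microscope, and yours was bright yesterday, so the problem is almost certainly the widefield's settings or light path.

Put the phalloidin slide on and build a fresh far-red channel instead of using the saved one. Select the Cy5 filter set, with excitation around 620 to 650 nm and emission around 660 to 720 nm. Check that the red LED or lamp is on, the shutter is open, no neutral density filter is in the way, and the light goes to the camera. You should see red light on a piece of paper at the stage. Focus in transmitted light, then try 500 ms to 1 second with the display autoscaled. Judge it on screen, because 647 emission is barely visible through the eyepieces.

If there is no red light or the image stays blank, ask whoever runs the microscope whether it can image far-red at all. Some lack the cube or LED, and color cameras often have an infrared-blocking filter that cuts much of this signal.

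Otherwise, keep the slides dark at 4°C and go back to the confocal with yesterday's settings, which will suit thick organoids better anyway. Only consider restaining if total S6 has vanished there while a known good far-red slide looks bright.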